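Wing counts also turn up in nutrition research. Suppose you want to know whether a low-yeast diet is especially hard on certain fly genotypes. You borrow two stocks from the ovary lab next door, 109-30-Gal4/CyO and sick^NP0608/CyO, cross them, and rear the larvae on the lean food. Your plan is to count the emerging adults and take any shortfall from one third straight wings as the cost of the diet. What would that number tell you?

It would tell you almost nothing about yeast, because those flies should be missing on rich food too. The name 109-30-Gal4 gives no hint of where the element landed, but it is inside *sickie*, or *sick*, and it fails to complement the lethal allele sick^NP0608. Rewrite the driver as a *sick* mutation in your Punnett square. The straight-winged box now holds two impaired copies, and your baseline drops from one third to roughly zero.

So work in this order. Look up the driver's host gene, ask whether the opposite chromosome damages it too, and run a small cross on standard food. Convert the straight-winged fraction f into viability relative to curly siblings, using v = 2f/(1 − f). Do count for yourselves, since this lethality was reported without progeny numbers.

If v is already near zero, the diet has nothing left to reduce, however many vials you rear. Cross each stock separately to wild type instead, and compare each cross across the two foods. The driver is then present on both sides of its comparison.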